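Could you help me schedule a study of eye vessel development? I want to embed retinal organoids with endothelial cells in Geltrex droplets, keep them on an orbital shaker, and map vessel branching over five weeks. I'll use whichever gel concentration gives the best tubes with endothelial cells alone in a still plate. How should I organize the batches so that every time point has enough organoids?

Your numbers depend on droplets surviving, so settle the gel first. Endothelial cells alone barely connect in 80% Geltrex, yet form surface networks on cerebral organoids at that concentration. Whether gel breakdown or the tissue itself is responsible, the plate rejects a usable gel. At 60%, branching is generally greater, but droplets break easily during collection and shaking.

Retina could behave differently, so embed about ten organoids at each concentration, count breakages and stain for CD31. Schedule around 80%, switching only if 60% survives your handling and gives better networks.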